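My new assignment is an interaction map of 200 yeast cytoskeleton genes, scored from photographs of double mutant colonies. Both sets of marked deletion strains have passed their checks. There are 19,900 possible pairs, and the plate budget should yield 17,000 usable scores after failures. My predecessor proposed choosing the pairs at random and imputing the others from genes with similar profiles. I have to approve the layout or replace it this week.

The thing to check is whether genes will share enough measured partners for me to find their neighbors. Under scattering, that overlap falls with the square of coverage. When half or more of a map goes unmeasured, it can be better to cross a random reference panel against every gene, probably because the similarities become less noisy.

Here, though, 17,000 out of 19,900 is about 85% coverage. Two genes will share roughly 200 × 0.85², or 145 partners, which is most of a full profile. I am well above the roughly 60% mark from which scattering is preferred, so I'll approve the random layout.

I'll rank neighbors by Euclidean distance over shared partners, adjust for how many there are, and predict the gaps by regression on the neighbors' scores. Findings on these designs vary between labs, so I still want my own accuracy estimate. I'll withhold a few hundred random scores from the distances, features and fitting, and correlate them with their predictions. The plates can be ordered as proposed.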